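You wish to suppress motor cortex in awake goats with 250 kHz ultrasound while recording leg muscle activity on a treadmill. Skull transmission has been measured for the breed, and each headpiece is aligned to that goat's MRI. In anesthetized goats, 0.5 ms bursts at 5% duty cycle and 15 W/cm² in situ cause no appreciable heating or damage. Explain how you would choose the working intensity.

Model answer: Missing the target is an obvious concern, but individual MRI alignment addresses it. The weaker point is that all the evidence about the dose was gathered with the subject unconscious. Such evidence can establish freedom from injury while missing disturbance, because the anesthetic prevents the behavior that would reveal it.

Most awake sheep toss their heads or move abruptly at comparable settings. The cause is unknown, although scalp sensation is plausible, since skin meets the beam before the skull weakens it. Goats may do likewise, in which case 15 W/cm² would be too high and their movements would contaminate the recordings. This is only a suspicion, as humans typically report no scalp sensation at higher intensities.

Settle it in each goat before recording. Apply about ten seconds of the intended pulsing while filming, and after any reaction lower the intensity and retest until the animal is undisturbed. Sheep usually end near a third of the anesthetized setting, roughly 5 W/cm² in situ, which is a provisional guide for goats. Match each final value in off-target controls, and check that it still gives a reversible fall in contralateral muscle activity.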